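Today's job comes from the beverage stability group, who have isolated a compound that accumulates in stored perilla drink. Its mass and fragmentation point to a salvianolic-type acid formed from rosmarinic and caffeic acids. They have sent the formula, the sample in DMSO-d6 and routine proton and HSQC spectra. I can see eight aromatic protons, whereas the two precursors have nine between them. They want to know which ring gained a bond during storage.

Possibly none did. I cannot equate an unseen proton with a new bond, because in this class an aromatic or oxymethine peak may spread into the baseline beside perfectly sharp neighbours, taking its HSQC spot with it. My first move is to spike the tube with a few microlitres of D2O and recount, including any newly visible humps. Remaining gaps call for warm HSQC and HMBC, starting near 328 K. There is little precedent to guarantee success, so I will name a substituted ring only once my assignments match the formula.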